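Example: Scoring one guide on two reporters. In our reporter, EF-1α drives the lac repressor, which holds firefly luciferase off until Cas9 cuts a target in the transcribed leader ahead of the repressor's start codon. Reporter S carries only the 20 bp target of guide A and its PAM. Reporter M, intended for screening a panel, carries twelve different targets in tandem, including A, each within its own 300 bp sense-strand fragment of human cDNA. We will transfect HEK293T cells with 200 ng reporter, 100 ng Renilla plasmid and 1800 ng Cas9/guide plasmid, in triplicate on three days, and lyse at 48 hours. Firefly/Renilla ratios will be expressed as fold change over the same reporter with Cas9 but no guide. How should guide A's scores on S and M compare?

Dividing by the no-guide control cancels differences between reporters only if they scale the cut and uncut signals equally. Here the uncut signal depends on how much lac repressor is made, whereas the signal after repressor loss depends mostly on the luciferase promoter. Anything that weakens repressor expression therefore raises the denominator without a matching rise in the numerator.

That makes M's leader the concern. A modest length effect might be tolerable if repressor remained in large excess, but you are putting 3.6 kb of sense-strand cDNA ahead of its start codon. At roughly one AUG per 64 bases, that means around fifty upstream AUGs. Scanning ribosomes will initiate at these and terminate long before the repressor, and leaky scanning or reinitiation will rescue very little. The transcript may also undergo nonsense-mediated decay. S's 23 bp insert should have little effect, provided it introduces no troublesome AUG. M should therefore be largely derepressed before Cas9 does anything, and Renilla cannot correct for that.

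I expect guide A to score much lower on M, probably close to one-fold, while giving clear induction on S if it is active. This could happen with identical cutting, so M would make good guides look poor. Compare the two no-guide Firefly/Renilla ratios with and without IPTG, or against repressor-deleted versions: S should have substantial room for induction and M very little. For the panel, use matched single-target reporters, or a compact array of 23 bp sites arranged to avoid upstream AUGs, and confirm that it still represses.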